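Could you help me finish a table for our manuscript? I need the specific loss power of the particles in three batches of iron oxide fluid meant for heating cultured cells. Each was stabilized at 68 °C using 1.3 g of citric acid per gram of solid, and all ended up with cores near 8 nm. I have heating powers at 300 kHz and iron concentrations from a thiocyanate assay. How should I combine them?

Measure each batch's magnetic mass first. Your acid treatment can leave roughly half the iron in complexes or tiny fragments that the assay includes but that barely heat. Run a frozen aliquot of each final fluid to about 5 T in a magnetometer, remove the water and holder signal, and take the zero-field intercept, m₀, of the linear high-field fit. Calculate c = m₀/(σ × aliquot volume), assuming σ ≈ 50 A·m²/kg for your cores. Tabulate power/(c × heated volume) in W/g and state σ. Use the thiocyanate values to check the magnetic fraction, 0.70c/(total iron concentration).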